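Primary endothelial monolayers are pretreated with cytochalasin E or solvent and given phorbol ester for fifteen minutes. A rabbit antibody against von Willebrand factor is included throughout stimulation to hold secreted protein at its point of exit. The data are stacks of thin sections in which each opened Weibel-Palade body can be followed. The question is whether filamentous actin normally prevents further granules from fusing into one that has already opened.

A fused granule expels its cargo and has its membrane retrieved. The favoured model holds that trapped cargo stalls retrieval, leaving fusion machinery available, although that accumulation has not been shown directly. Cytochalasin slows expulsion, and antibody tethers cargo. Either alone changes cumulative fusion little, even though cytochalasin keeps granules open for minutes. Together they raise it severalfold.

Write the cumulative fraction as F = b + dD + aA + iDA, where D and A equal 1 when drug or antibody is present during stimulation, and 0 otherwise. Here b is baseline, d and a are the separate effects, and i is their interaction.

With antibody throughout, treated minus vehicle gives d + i. Subtraction removes a but leaves i, and a normal-looking control says nothing about i.

All four combinations are therefore needed:

d = F(drug alone) − F(vehicle alone)

i = F(drug with antibody) − F(vehicle with antibody) − d

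Estimate each F as the fraction of fused granules touching another, identifying them by external VWF immunogold labelling after fixation, without permeabilisation. A large i with negligible d indicates obstructed release and gives no evidence that actin selects partners.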